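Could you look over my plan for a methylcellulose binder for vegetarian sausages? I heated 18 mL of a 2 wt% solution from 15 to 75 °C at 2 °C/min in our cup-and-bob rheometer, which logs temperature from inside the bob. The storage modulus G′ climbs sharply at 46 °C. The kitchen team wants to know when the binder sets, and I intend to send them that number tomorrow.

Hold that number until you have run fresh portions at 0.2, 0.5 and 1 °C/min. Accept the onset only where further slowing stops moving it. You might expect fast heating to read high, but it can read low, plausibly because the bob's sensor warms later than the liquid. Findings differ between labs, so check the direction with an immersed thermocouple.

The climb may also mark association before setting or clouding. Send the kitchen the temperature at which tan δ, the ratio of loss to storage modulus, becomes independent of frequency in isothermal sweeps.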